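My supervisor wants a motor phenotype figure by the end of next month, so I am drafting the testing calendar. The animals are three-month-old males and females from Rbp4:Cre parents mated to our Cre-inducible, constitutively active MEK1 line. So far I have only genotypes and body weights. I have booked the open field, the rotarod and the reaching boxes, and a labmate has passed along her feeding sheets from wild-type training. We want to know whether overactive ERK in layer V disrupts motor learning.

I cannot reuse those feeding sheets. This Cre line will have switched on MEK1 in the liver too, where ERK regulates hepatocyte growth and survival. Such mice reach adulthood with oversized livers, and routine rationing to at least 90% of initial weight can make them sick or kill them. Nobody has established why or how often, and the scale could miss wasting.

First I will set aside a few mutants and littermates of this age for liver-to-body weight ratios and a liver recombination assay. Meanwhile, the rest can sample sucrose pellets in their cages for at least seven days. Two chamber habituation days and two shaping days follow, then five training days.

The essential change is that hunger will come only from a 2-4 hour fast ahead of each day's single 5-minute session. Hoppers stay full at all other times, and controls get identical treatment. I will try two hours first, extending within that range only for too little reaching in healthy mice. Support for this schedule comes from short training in males, so my females need their own pilot. I will examine body condition daily, halt fasting and contact the veterinarian if a mouse looks ill, and arrange a necropsy for any death.

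To enter training, a mouse must reach at least 20 times in shaping. My score will be retrievals divided by attempts. I will tabulate attempts and exclusions by genotype and verify that controls actually learn.

If mutants move less in the arena, my legend will say that spontaneous activity was lower and that liver disease may contribute. Littermates do not share that disease, so they cannot control for it. I will weigh the result against the rotarod and a second driver covering layer V, such as Nex:Cre. Before assigning it to layer V, I would need something like a local injection of Cre-dependent virus.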